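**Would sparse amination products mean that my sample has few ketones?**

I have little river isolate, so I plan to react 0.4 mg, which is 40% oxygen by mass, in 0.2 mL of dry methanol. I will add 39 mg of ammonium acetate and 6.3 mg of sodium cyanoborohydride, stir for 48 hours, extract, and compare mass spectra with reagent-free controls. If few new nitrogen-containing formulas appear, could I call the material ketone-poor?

**Best answer**

Look at how hard you are driving the reaction relative to the amount of material. A single extreme setting cannot show whether you have passed the point where more becomes worse. A magnetic freezer mill, for instance, can grind root more coarsely flat out than at moderate speed, possibly because its hammer is pulled back in mid-stroke. Someone using only full speed might blame a tough root.

You could blame your sample in the same way. It holds 0.4 × 0.40 / 16 = 0.01 mmol of oxygen, so you are adding about 50 equivalents of ammonium and 10 of hydride. A weak result could reflect that dose as easily as a shortage of ketones.

River organic matter labels only about half as strongly there as at 10 and 2 equivalents, and overdosed spectra resemble underdosed ones. The reason is unknown, and the optimum may vary between materials. Use 7.7 mg of ammonium acetate and, 30 minutes later, 1.3 mg of cyanoborohydride. Bracket this with lower and higher doses, and choose the peak in both nitrogen-containing signal and extracted nitrogen. A week's stirring converts more but sacrifices some of your scarce carbon. Even at the best dose, report ketone abundance as an approximate lower bound.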